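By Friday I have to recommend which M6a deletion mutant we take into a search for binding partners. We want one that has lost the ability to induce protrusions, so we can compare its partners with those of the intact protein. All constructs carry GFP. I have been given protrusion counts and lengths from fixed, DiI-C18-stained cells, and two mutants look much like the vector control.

I recommend retracing in GFP before choosing, with a GFP-tagged, non-tubulating membrane protein as the baseline. DiI can leave induced tubules unfilled, so an apparently inactive mutant may still make them, which would undermine the partner comparison. The undercount's size is unknown until I compare channels. For a common stain, I would validate NBD-C6-sphingomyelin with red fusions, since it shows tips better. Fixation could also make a mutant look inactive, so I will check tag counts and lengths before and after fixing every group, and choose from live measurements if either decreases.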